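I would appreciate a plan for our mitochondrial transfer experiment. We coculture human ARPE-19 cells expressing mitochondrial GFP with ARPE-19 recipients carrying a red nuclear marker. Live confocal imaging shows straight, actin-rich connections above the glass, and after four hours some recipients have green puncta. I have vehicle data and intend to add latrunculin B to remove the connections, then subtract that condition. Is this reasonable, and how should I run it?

A quick tally of green-positive recipients would overstate transfer through nanotubes, because it can include engulfed debris and bits of donor lying over a recipient. Your inhibitor arm and careful scoring are both worthwhile.

Latrunculin is a poor control in Dictyostelium, where it increases tube numbers and 50 µM cytochalasin D is used instead. Your cells are human, and latrunculin B is a standard way to suppress their actin-based tubes, so go ahead with it.

1. Try a short dilution series around 1 µM. Choose the lowest dose that suppresses connections while leaving cells attached and viable for four hours.
2. Plate vehicle and treated cocultures at the same density and donor-to-recipient ratio, since spacing affects the chance of contact. Include recipients alone to set the green threshold.
3. Once the cells attach, add latrunculin B or an equal concentration of DMSO. Keep it present for the whole transfer period at 37 °C.
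4. Image the cells alive, because fixation breaks tubes. Take stacks at 0.2–0.5 µm intervals in ten or more fields per condition, and repeat with three independent cultures.
5. Count connections that run at least partly above the glass. Use brightfield or a membrane label, since the drug disrupts the actin signal. Express the count as 100 × tubes / total cells, and note any that remain after treatment.
6. With the conditions masked, score a recipient as positive only when the green puncta lie inside it in three dimensions. Calculate 100 × positive recipients / all recipients.
7. Subtract the latrunculin percentage from the vehicle percentage within each experiment, then report the mean difference and its uncertainty.

Name the result latrunculin-sensitive transfer, because actin disruption also affects movement and uptake. Time-lapse recordings of mitochondria travelling along a connection and entering a recipient will provide direct support for the route.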